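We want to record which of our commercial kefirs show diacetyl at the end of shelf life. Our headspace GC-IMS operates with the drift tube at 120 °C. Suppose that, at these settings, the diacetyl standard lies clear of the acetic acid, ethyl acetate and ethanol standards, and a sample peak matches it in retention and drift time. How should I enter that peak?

Enter it as diacetyl. Confusion arises when standards share positions: on one setup, diacetyl and ethyl acetate together resemble three acetic acid peaks, even though the acid can be missed in kefir at hundreds of mg/L. Laboratories see different behaviour, so judge by standards run on your own instrument.

Yours put diacetyl apart from the acid, the ester and ethanol at your working temperature, so none of those accounts for this peak. Keep your settings and score the other bottles by the same retention and drift match.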